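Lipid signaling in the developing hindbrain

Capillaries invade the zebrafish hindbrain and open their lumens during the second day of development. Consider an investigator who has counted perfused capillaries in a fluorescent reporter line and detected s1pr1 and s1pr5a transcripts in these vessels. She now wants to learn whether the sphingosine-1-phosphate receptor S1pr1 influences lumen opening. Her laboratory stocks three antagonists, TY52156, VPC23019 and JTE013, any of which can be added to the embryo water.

Mammalian selectivity labels can mislead in this animal. TY52156, sold against S1PR3, is the starting choice for zebrafish S1pr1, at 100 µM. VPC23019, sold against S1PR1 and S1PR3, appears at 50 µM to block S1pr1, S1pr2, S1pr3a and S1pr5a. The S1PR2 antagonist JTE013 should not be expected to rescue S1pr2 overexpression at 50 µM.

These assignments lack binding data, so verify them. Inject each receptor's mRNA separately into one-cell embryos, apply drug or vehicle from 5.5 to 24 hours post fertilization, and choose the treatment that rescues only the intended receptor's phenotype.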